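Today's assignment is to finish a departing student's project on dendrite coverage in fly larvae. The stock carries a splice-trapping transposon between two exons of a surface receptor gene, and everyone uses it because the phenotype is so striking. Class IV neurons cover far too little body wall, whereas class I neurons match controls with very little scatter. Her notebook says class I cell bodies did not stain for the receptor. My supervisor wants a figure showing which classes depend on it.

What would class I look like if a little transcript skipped the transposon? It might look perfectly normal, with equally little scatter, while the more sensitive class IV collapsed. So these tracings cannot establish independence. I will obtain an inherited deletion that disrupts the coding sequence, confirm by blot that the receptor is gone, and measure both classes alongside the insertion stock and controls, matching stage and background. I also want an endogenous tag imaged through entire neurons from embryo onward, since unstained cell bodies say little about dendrites. The deletion will decide what my figure claims.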